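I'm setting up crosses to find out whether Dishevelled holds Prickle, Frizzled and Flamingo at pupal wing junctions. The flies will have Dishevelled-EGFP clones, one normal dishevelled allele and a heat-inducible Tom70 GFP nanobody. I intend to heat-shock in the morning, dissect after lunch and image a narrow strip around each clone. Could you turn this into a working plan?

Dissect and fix your first pupae the moment the heat shock ends. Prickle can be released and back on membranes within an hour, so an afternoon sample could wrongly suggest independence. Null clones can mislead in the same way.

1. Raise leaky stocks at 18°C. Induce at 38°C for 90 to 120 minutes, as longer shocks kill pupae. Sample hourly after the first fixation, and include uninduced, heat-only and target-free nanobody controls.
2. Widen your field, because release can travel distally into cells without EGFP. Measure cytoplasm in identical circles outward on both sides, average by wing, and use the distant baseline as reference.
3. Don't count on the normal allele to rescue. Sequestration can override it, so stain for Dishevelled's location and compare zero, one and two endogenous copies. Whether two protect is unsettled.
4. Photobleach tagged partners and calculate stable amount as prebleach intensity × (1 − normalized recovery plateau). Frizzled may loosen while Flamingo still looks normal.
5. Repeat with protease cleavage, checking that partner totals, E-cadherin and the cytoskeleton hold steady.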